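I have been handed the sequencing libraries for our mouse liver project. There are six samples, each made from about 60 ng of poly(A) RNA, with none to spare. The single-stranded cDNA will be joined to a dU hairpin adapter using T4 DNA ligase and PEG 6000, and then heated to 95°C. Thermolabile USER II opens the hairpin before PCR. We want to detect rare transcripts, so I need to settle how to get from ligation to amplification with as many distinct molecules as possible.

The usual shortcut is to add USER II straight to the cooled ligation, but there it opens only about a tenth of the ligated product, even though it cuts free adapter almost completely in ligation buffer. Closed hairpins amplify poorly. I will therefore purify first on a silica column that retains short single strands, elute in 16 µL of water, add 2 µL each of 10× CutSmart and USER II, and incubate for 15 minutes at 37°C. Losing roughly a tenth on the column should buy about eight times more opened template.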